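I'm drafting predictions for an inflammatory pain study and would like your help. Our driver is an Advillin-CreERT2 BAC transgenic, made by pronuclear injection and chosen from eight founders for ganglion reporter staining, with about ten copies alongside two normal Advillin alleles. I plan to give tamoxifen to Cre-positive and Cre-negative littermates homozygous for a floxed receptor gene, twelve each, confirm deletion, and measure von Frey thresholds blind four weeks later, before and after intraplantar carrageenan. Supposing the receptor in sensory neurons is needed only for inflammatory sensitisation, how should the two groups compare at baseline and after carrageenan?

Your groups differ in carrying the transgene as well as in losing the receptor, so the prediction depends on whether the driver changes mechanical sensitivity by itself. A randomly inserted BAC can disrupt a gene or add copies of neighbouring ones, and abundant activated CreERT2 can stress cells. To change your answer, though, one of these would have to shift withdrawal thresholds or carrageenan sensitisation appreciably. Ten copies do not in themselves imply that, both native Advillin alleles are intact, and CreERT2 stays largely outside the nucleus except around dosing. Selecting a founder for staining does not prove behavioural neutrality, but nothing you describe points to a sensory or motor defect, and I would expect any driver effect to be small. Tamoxifen-treated Cre-positive mice without the floxed allele would check this if your line has not been characterised.

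Tamoxifen can also influence nociception and inflammation, but both groups receive it, and four weeks allows its acute effects to subside. That interval should also be ample for most receptor proteins to turn over after deletion, so leftover receptor is unlikely to hide the phenotype.

I would predict similar baseline von Frey thresholds in the two groups. After carrageenan, Cre-negative mice should show a marked fall in the injected paw's threshold over the following hours, while Cre-positive mice should fall much less and so have higher thresholds than their littermates. If deletion is efficient and sensitisation depends wholly on this receptor, they should stay near baseline, whereas unrecombined neurons or parallel pathways would leave a partial fall. The paws should still swell in both groups, since the receptor's proposed role is in the neurons' response to inflammation.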